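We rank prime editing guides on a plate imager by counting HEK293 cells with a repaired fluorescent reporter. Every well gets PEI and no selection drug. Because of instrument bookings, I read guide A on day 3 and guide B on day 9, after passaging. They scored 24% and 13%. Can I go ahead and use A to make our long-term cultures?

Fluorescent cells arise mostly among those taking up the most PEI and DNA. Their share tends to shrink after day 3, probably through toxicity, so timing could explain your ranking.

This pattern is thinly documented, so image both guides together every three days and compare their plateaus. To exclude a cost of repair, sort positives and negatives, rest them, and see whether an equal mixture stays equal.

For lasting cultures, try milder transfection or a selectable integrated editor. Choose CAG over CMV, and confirm editor expression before rejecting either guide.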